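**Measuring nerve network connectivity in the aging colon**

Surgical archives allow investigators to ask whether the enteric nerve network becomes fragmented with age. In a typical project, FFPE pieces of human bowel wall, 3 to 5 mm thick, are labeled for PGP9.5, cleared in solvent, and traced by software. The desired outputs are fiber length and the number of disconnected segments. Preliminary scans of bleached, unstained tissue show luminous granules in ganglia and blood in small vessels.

Most investigators would first label the nerves and then remove the background with copper sulfate, following thin-section practice. In cleared blocks, this sequence weakens the specific fluorescence as well. Fine fibers may drop below the tracing threshold, making an intact network appear broken. Omitting the quench creates another error, because pigment and blood may be traced as nerve.

The remedy is to apply copper before immunolabeling. Its effect on autofluorescence survives weeks of staining and clearing, while the fluorophores arrive only after excess copper has been washed away. Action on bound fluorophores is the likely, though unproven, reason that late treatment fails.

Processing takes place at room temperature with gentle agitation unless otherwise specified. Tissue is deparaffinized, rehydrated, dehydrated in graded tetrahydrofuran (THF), delipidated overnight in 2:1 dichloromethane:THF, and rehydrated. It is bleached in darkness at 4°C for 20 hours in 28% hydrogen peroxide containing 4% THF, then given two hour-long PBS washes. It next spends three hours, shielded from light, in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. Two further hour-long washes and an overnight wash follow.

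Antibodies that perform weakly in a pilot call for three hours of retrieval in 10–30% formic acid and washing, as heated buffers can destroy blocks. Permeabilization, blocking, and labeling proceed at 37°C, with up to four weeks allowed for staining. Gradual dosing promotes even labeling, as when four 1:800 additions, half a week apart, build to 1:200. The tissue is finally washed, dehydrated in THF, delipidated in dichloromethane, and cleared in dibenzyl ether.

The ordering rests on qualitative evidence, and laboratories do not all agree. Before tracing, compare matched pieces with and without pretreatment, including no-primary controls, under identical settings. Background should decline while background-subtracted fiber signal is preserved, both superficially and centrally.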